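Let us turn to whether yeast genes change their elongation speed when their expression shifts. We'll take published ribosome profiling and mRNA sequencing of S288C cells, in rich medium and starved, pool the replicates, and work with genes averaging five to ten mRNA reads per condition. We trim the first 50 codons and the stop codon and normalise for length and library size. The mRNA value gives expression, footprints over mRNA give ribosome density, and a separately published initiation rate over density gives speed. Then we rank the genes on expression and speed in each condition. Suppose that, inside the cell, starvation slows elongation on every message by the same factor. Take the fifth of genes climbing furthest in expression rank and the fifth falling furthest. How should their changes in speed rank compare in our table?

A uniform slowdown leaves true speed ranks unchanged, so I need to check whether the calculation preserves that. Estimated speed is initiation rate times mRNA divided by footprints. The same mRNA measurement therefore supplies both expression and the numerator of speed. A gene that draws extra mRNA reads by chance in starvation rises on both, and because each condition is sampled independently, that error does not cancel between them.

How large is it? At five to ten reads, counting noise is roughly 30 to 45% per condition, giving a typical error of roughly 1.6- to 1.9-fold in the ratio between conditions. That rivals many real expression changes, and choosing the extreme fifths enriches for genes with large errors. Footprint noise adds independent scatter without removing the bias, and there is no true change in speed rank to compete with it.

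I also wonder about the initiation rates. If one published value serves both conditions, real changes in initiation will be misread as changes in speed. That could push either way, but would need to track expression strongly to overturn so much shared noise.

I therefore expect the climbing fifth to gain speed rank and the falling fifth to lose it, falsely suggesting that induced genes elongate relatively faster. To break the link, I would keep replicates separate, using one mRNA library per condition for expression and another for speed, and favour better-covered genes and condition-matched initiation rates.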